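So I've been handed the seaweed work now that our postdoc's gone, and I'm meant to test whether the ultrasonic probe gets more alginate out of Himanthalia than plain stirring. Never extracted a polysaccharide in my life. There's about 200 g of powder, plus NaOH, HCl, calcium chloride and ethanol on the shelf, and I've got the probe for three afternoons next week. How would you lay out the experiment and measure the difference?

I'd compare sonication with stirring at the same time and temperature, then weigh the dried precipitate and check its alginate content. Use the first afternoon for practice, then run three of each treatment on each remaining afternoon, in random order. At 2 g per extraction, you'll have plenty of powder.

1. Mix the powder well, and dry a separate portion at 105 °C to find its moisture content.
2. Each morning, stir 2 g portions in 100 mL of 0.1 M HCl for an hour, then centrifuge and rinse with deionised water. This removes the calcium holding alginate in the cell walls.
3. Resuspend each in 100 mL of water and add NaOH until the pH holds at 10 to 11. Wear eye protection.
4. Sonicate for 15 minutes, starting at 50% amplitude, five seconds on and five off, while stirring the control for the same 30 minutes. Keep both near 30 °C, cooling the sonicated beaker so you aren't just testing heat. Fix the probe depth and use ear protection or an enclosure.
5. Centrifuge at about 4,000 g for 15 minutes. If the extracts are too thick to clear, dilute them all equally.
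6. Neutralise each supernatant, stir it slowly into an equal volume of 2% calcium chloride, and refrigerate overnight.
7. Collect the gel, wash three times with water and once with ethanol, and dry in preweighed dishes at 50 to 60 °C to constant weight.
8. Have a carbohydrate lab measure mannuronic and guluronic acids (alginate), fucose (fucoidan) and ash in the pellets, with commercial alginate alongside to correct for hydrolysis losses. Calcium also precipitates other material, which sonication may release, so a heavier pellet needn't mean more alginate.

Multiply pellet mass by its alginate fraction (the corrected sum of both acids' mass fractions × 0.907). Report this as a percentage of dry seaweed, with the difference between treatments and its 95% confidence interval, allowing for day. Without the analysis, report "CaCl₂-precipitated solids, alginate content undetermined". If the practice run gives little gel, check that the pH stayed alkaline, then extend both treatments.

Include a few two-hour stirred extractions at 60 °C to show whether ultrasound beats a conventional method. Sonication can also shorten chains, so before precipitating, time each extract draining from the same pipette. Faster flow despite equal or higher alginate yield suggests degradation.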